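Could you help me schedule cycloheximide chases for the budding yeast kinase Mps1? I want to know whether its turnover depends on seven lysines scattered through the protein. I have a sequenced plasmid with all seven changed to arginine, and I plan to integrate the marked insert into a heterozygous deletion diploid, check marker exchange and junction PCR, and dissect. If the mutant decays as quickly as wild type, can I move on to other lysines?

Sequence the entire allele from the genomic DNA of every haploid destined for a chase, and compare it with your construct before collecting time points. An unchanged half-life speaks only for the lysines that were really replaced.

The reason comes from budding yeast *CDC24*, where a fragment with dispersed substitutions can displace the deletion marker and pass PCR, yet yield haploids that are wild type at one or both of the two most 5′ sites. That is known for one fragment design, and it isn't established for *MPS1*. Still, your planned checks cover only the DNA supplied and the marker's location. A leftover lysine would escape them, and you could dismiss the very residue you are looking for.

If lysines keep reappearing, a workable alternative is to transform the diploid with the full allele on a centromeric plasmid, sporulate, and recover deletion haploids carrying it. Sequence those too, and use wild-type *MPS1* on the same vector as the control, since locus and copy number change. Start the chases with strains that show all seven arginine codons.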